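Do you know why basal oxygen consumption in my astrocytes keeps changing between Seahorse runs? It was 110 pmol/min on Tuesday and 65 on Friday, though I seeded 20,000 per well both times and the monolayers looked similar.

My best bet is a difference in cell number or state on the day of the assay. Astrocytes spread to fill the available space, so similar-looking monolayers can contain quite different numbers of cells. Passage, time since plating and time since feeding also affect respiration. Count Hoechst-stained nuclei after each run and normalise to those, checking the centre of the well, where the measurement is made. Keep to a narrow passage range and a fixed schedule, such as seeding 48 hours and feeding 24 hours beforehand.

Next I'd suspect assay preparation. Make the medium fresh with the same substrates, typically 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, at pH 7.4 and 37°C. Wash gently, check for lifted cells, and allow a consistent 45 to 60 minutes in the non-CO2 incubator. Compare the last baseline reading, since the first is often unsettled.

The cartridge is the third possibility. Hydrate it overnight every time, and look at the calibration reports and background wells, because one bad blank can shift the whole plate.

Your existing traces are the quickest way to separate these. If you ran a mito stress test, subtract the rate after rotenone/antimycin and compare again. If the gap disappears, it was background or non-mitochondrial consumption. If basal OCR, maximal OCR and ECAR all fell by about 40%, fewer cells is likeliest. If OCR fell while ECAR held or rose, look at the medium and cell state. Odd raw oxygen levels in the blanks, which should sit near 150 mmHg, point to the cartridge or instrument.

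Next time, seed 10,000, 20,000 and 30,000 cells from one suspension to check that OCR scales with number, and rest the plate at room temperature for an hour so they settle evenly. Some variation between days will remain, so put the conditions you're comparing on the same plate and treat each run as a block in the analysis.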